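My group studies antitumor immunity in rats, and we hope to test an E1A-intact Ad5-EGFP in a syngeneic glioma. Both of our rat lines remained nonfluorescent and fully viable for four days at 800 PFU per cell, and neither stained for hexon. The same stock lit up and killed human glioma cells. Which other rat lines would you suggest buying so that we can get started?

Test yours for E1A first. Infection can stop after early expression, and dark mouse tumor cells can still increase MHC I and CD80 and respond to treatment. Rats may behave similarly, but that needs checking.

Apply 0, 10, 100 and 1,000 PFU per cell and blot at 24 and 48 hours, including your human cells and an immediately washed sample. Retain any line with new E1A. Replace it only if the highest dose gives none while the human control works. Then verify surface changes without EGFP gating, and efficacy in immunocompetent rats.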